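A quick look at B cells given the cytokine IL-13 might persuade you that the donor with the most phosphorylated STAT6, an early signal, responds best. But some donors make plenty of a shortened receptor that fires this signal while suppressing what should follow. By the next day, their cells may have done very little.

Algae kept in darkness can fool you too. A fluorescence ratio reporting the potential efficiency of their photosynthetic machinery stays respectable even when illumination drives no measurable electron flow. In both cases, a test of an early requirement gets credit for the whole process.

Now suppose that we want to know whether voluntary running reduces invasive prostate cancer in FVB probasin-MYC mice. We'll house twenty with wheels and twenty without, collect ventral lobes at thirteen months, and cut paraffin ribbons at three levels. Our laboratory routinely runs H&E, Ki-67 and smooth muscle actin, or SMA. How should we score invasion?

Invasion also comes at the end of a sequence, and one of our stains offers a tempting shortcut. A vanished muscle sheath corresponds to the STAT6 signal or the fluorescence ratio, while infiltrating carcinoma corresponds to the completed response. In these mice, cribriform lesions, with cells bridging the lumen, often lose almost all SMA yet keep basal cells and stay in place. Counting them would inflate cancer incidence and could hide a benefit of running at the final step.

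So add keratin 5 or p63 on adjacent sections, using benign glands as your positive control. Call carcinoma unequivocal only when glands infiltrate stroma or fat and have no basal cells, and confirm that absence on another level. Report small stromal buds separately as apparent microinvasion. You also need a fact that no analogy supplies: those buds, which grow from cribriform lesions, have less atypical nuclei than early intraepithelial neoplasia. Count them even without striking nucleoli.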